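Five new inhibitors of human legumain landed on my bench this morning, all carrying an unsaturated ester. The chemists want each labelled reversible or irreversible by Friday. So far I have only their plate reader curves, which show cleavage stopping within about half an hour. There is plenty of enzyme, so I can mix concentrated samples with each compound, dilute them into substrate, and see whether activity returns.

I am tempted to dilute at half an hour, but those curves only tell me when legumain is occupied. With such gentle electrophiles, permanent attachment could lag by hours.

I will therefore make 100-fold dilutions after 1 and 12 hours, expressing each final rate relative to a vehicle sample of matching age to allow for decay. Substantial, unchanged recovery earns "reversible over 12 hours". Vanishing recovery earns "provisionally slow irreversible", and none at either time earns "irreversible on this timescale". I cannot assume that 12 hours suits legumain, so I will check enzyme and compound stability and add times if recovery is still sliding.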